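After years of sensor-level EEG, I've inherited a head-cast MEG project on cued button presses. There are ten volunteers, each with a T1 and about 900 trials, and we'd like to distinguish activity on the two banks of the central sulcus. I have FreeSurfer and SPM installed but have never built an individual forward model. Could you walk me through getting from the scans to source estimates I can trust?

I'd build each person's cortical mesh in FreeSurfer, coregister through the head-cast, and invert in SPM, then use simulations to test whether the banks are separable. Take one volunteer all the way through first.

Run recon-all and inspect the white and pial surfaces around the hand knob. Combine the white surfaces from both hemispheres and decimate about tenfold by removing vertices, leaving roughly 30,000. Keep the same vertices and triangles for the pial surfaces, since decimating separately destroys their pairing, and export both as GIfTI. Convert FreeSurfer's surface coordinates to scanner coordinates and overlay the meshes on the T1, since a missed offset silently spoils everything.

Place dipoles at the white vertices and fix them along link vectors, (p − w)/‖p − w‖, where p and w are the paired pial and white positions. These tend to fit head-cast evoked fields better than surface normals, probably because cortical columns need not cross the white surface perpendicularly. Full-mesh or patch-averaged white normals differ too little from the decimated ones to expect any gain.

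Take the fiducial coil positions from the cast design, expressed in that same T1 space. Aim for movement and between-run differences below about 1 to 2 mm. Supply your white mesh and fiducials to SPM and choose the single-shell forward model. SPM defaults to mesh normals, so make sure the gain calculation uses your link vectors. Unlike EEG, MEG needs no skull conductivity estimate. Whenever the geometry or orientations change, delete the cached SPMgainmatrix file and recompute it.

Epoch around the press, reject artefacts, and baseline before the cue. For evoked fields, start with 0.1 to 40 Hz and invert from about 200 ms before to 150 ms after the press. Use the empirical Bayesian beamformer, with multiple sparse priors as a cross-check because correlated sources can trouble beamformers. Analyse 13 to 30 Hz separately for beta changes. Expect the motor field precentrally and the first movement-evoked field mainly postcentrally. If you have EMG, use its onset, because the button registers late.

To establish trust, simulate patches on each bank at your measured signal-to-noise ratio, add 1 to 2 mm of coregistration error, and count correct recoveries. On identical real data, compare free energy for priors favouring each bank, where a difference above three is conventionally strong evidence. Compare link vectors with the default normals the same way, and check whether the peak changes bank. Look for agreement across runs and volunteers in native space, since group smoothing merges the banks. If recovery is near chance, report one sensorimotor source and its timing.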